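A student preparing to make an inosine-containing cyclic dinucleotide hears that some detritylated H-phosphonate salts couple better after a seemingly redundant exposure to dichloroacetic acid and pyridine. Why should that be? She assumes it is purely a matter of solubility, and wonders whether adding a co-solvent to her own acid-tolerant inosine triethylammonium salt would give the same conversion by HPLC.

The effect is established for the 7-iodo-7-deazaadenosine salt, though not for inosine. Untreated, that salt couples poorly with guanosine phosphoramidite, even with extra activator. Treated, it dissolves better and needs no added activator. Solubility is the likely explanation, but neutralization of carried-over base and removal of water could also account for it, so a co-solvent is no dependable replacement.

Since the treatment costs little, she should use it. The salt receives 10 minutes in dichloromethane with water (10 equivalents) and dichloroacetic acid (about 9), then pyridine (about 18). After evaporation and three co-evaporations with anhydrous acetonitrile, she should couple the unwashed residue directly.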